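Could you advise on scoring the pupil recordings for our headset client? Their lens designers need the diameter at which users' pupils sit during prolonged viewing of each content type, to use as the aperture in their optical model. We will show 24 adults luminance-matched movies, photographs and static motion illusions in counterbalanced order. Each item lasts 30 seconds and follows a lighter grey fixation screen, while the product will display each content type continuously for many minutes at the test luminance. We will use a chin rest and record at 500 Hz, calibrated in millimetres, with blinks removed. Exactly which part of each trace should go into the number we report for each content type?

The three content types share their viewers, luminance and recording geometry, and counterbalancing spreads fatigue evenly among them. That protects the ranking. The designers, however, need an absolute diameter, and an error common to all three conditions would enter their model without disturbing any comparison.

There is such an error in the early trace. Every item follows a lighter screen, so the pupil starts smaller than the content warrants. It may constrict briefly as the image appears, then dilates over several seconds, with a slower tail. Someone who has been watching for minutes has left that history behind. A whole-trial mean would therefore underestimate the settled aperture, and discarding only the first second or two would retain much of the bias. Baseline subtraction would remove the very quantity requested.

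Other differences matter less. Movies may sustain more arousal than photographs, but that belongs in the answer because it will also occur in the product. Gaze patterns can alter apparent pupil size, although the effect should be small with a chin rest and roughly central viewing. Unequal blink losses need not distort the weighting if trials are averaged separately.

The final ten seconds allow twenty for recovery while remaining long enough to smooth spontaneous fluctuations. They cannot reveal what adaptation or drowsiness will do over many minutes, even if the trace looks flat.

Report mean absolute diameter in millimetres from 20 to 30 seconds after onset, without baseline correction, averaging within and then across participants for each content type. I am fairly confident this removes most of the fixation screen's influence. Label it as diameter after 20 to 30 seconds, since further drift during prolonged viewing remains an unmeasured risk.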